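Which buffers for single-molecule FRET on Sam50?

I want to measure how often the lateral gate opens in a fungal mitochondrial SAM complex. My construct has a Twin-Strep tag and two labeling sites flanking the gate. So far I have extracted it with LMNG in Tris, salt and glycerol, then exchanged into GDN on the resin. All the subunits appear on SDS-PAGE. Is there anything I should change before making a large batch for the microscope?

Best answer: Include 200 mM arginine from solubilization through affinity elution. In ordinary buffers, extracted SAM complexes can pair upside down through exposed barrel edge strands, with their gates open. Your FRET signal could then report an artificial contact. SDS-PAGE cannot reveal this, and discarding dimers afterward wastes protein.

Early addition matters most, since arginine is not known to reverse existing pairs. Work cold and check the pH after adding it.

1. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors.
2. Add detergent last, using 2% LMNG for 1.5 hours or 2% GDN overnight.
3. Clarify the extract and bind it to Strep-Tactin.
4. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
5. Elute with wash buffer containing 2.5 mM desthiobiotin.
6. Run size exclusion without arginine, in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate as needed for labeling.
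7. Compare preparations made with and without arginine by blue-native PAGE, including your final labeled sample. Confirm by SDS-PAGE that no subunit was lost.

Expect enrichment of single complexes, with some pairs remaining. Arginine probably weakens nonspecific contacts, but the evidence is narrow and the optimal dose is unknown. Use the lowest concentration that gives mostly monomers on your gel.

If you need other candidates, heat purified protein with various additives from 20 to 95 °C at 1 °C per minute, alongside buffer and water controls. Monitor both unfolding and aggregation. Thermal stability does not establish oligomeric state, so test each hit from extraction onward and judge it by blue-native PAGE. Purification may require less additive than the screen suggests.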